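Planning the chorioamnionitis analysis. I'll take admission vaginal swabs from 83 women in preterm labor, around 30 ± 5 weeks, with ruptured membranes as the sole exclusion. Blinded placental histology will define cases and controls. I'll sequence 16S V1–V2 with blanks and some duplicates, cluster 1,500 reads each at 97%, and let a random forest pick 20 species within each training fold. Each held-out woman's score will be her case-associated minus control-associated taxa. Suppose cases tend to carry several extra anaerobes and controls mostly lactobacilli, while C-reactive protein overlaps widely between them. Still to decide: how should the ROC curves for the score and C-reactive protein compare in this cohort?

The score's ROC curve should lie above that of C-reactive protein over most of the range, with a larger area under it. Several extra anaerobes will push cases toward positive scores, while lactobacillus-dominated controls will sit near or below zero. Widely overlapping C-reactive protein values will give a curve closer to the diagonal. A depth of 1,500 reads is enough for such a broad community difference, and selecting species within training folds keeps the held-out estimate honest.

Could the broad entry criteria distort this? Women near term, or with hypertension, abruption or uterine malformation, may shift the case mix and hence the best cutoff. However, both markers are judged in the same women against the same blinded histology, and these women belong to the population presenting in preterm labor. Their inclusion could affect how a cutoff transfers elsewhere, but does not undermine the ranking in this cohort.

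I'll keep the enrollment criteria and report both areas with a paired confidence interval for their difference, which will be fairly wide with 83 women.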